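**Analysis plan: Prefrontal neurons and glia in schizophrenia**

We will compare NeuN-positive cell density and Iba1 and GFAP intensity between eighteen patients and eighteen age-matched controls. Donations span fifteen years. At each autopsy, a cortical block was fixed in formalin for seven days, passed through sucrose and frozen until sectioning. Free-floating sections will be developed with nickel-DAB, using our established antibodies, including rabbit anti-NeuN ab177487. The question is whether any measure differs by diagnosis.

Fixation duration would affect this design if blocks had remained in formalin for years. Under those conditions ab177487 can cease to reveal neurons, and NeuN and Iba1 can fade while GFAP may increase, although laboratories differ on these trends. Here every block received seven days of fixation, whatever its donation date. We will therefore retain our antibodies and use the standard analysis, without a term for fixation time.

Each staining batch will contain equal numbers of patients and controls. We will check performance with our routine positive control and a section lacking primary antibody. Development time, illumination and exposure will be constant for each marker.

An observer unaware of diagnosis will sample gray matter systematically, count NeuN-positive cells, and measure background-corrected optical density for the glial markers. Fields will be averaged to give one value per donor for each outcome.

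Each outcome will be regressed on diagnosis, age, sex and staining batch. We will report group differences with 95% confidence intervals and apply the Holm correction across the three tests.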